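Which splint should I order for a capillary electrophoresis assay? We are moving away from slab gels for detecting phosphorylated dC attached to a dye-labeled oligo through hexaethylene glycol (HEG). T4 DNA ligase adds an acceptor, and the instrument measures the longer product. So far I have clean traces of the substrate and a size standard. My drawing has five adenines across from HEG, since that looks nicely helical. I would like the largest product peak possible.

Best answer: Order two thymidines in place of those five adenines. Whatever instrument reads the result, the unpaired bases have to fit within the tether's reach or loop out. Stacking makes adenines look helical, but it also makes them resist that looping. With six bases, expect adenines to give tens of times less product than thymidines, and five is already overlong.

You can work out the fit yourself. Multiply the tether's extended phosphate-to-phosphate length by 0.79, which takes HEG from 24.5 Å to a typical 19 Å. The span of n stacked bases is d = √[(3.3m)² + (20 sin(17.3° × m))²] ångströms, where m = n + 1. Your five come to nearly 28 Å, and two come to 18.6 Å. Should your design force extra length, three or four thymidines cost fairly little, but eight cost most of the yield. Don't omit the spacer, since that also ligates poorly.

Set up for single turnover with 3.3 µM substrate, 4 µM ligase, and splint and acceptor at 1.25 equivalents each. Cap ATP at 33 µM. Standard ligase buffer contains far more and can leave you with stranded adenylate, probably because the enzyme lets go and recharges before sealing.

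Next, sample known phosphorylated substrate over about six hours at 20°C. Run these first samples on a denaturing gel too, where adenylate sits about one nucleotide above substrate, to help assign your capillary peaks. Quantify both species and the product. If adenylate builds up, reduce ATP, verify pairing or wait longer. If substrate barely reacts, revisit the spacer. Include a mismatched splint, which should usually cut product about a hundredfold.

Recalibrate for any other tethered base. Tethered dA and dT may be much slower, and dT can ligate efficiently opposite G. The looping explanation is inferred, and the guidance comes from one ligase, tether and junction, so test adjacent spacer lengths too.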